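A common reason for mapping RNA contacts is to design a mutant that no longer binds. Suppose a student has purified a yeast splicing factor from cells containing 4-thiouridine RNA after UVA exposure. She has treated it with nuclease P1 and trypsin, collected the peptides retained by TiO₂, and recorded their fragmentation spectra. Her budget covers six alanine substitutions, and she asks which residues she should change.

A hurried shortlist could omit the best residues, because the largest group of crosslinked peptides may never have been identified. P1 produces 5′-monophosphates, which tempts the analyst to allow one phosphate per nucleotide. Yet the predominant adduct after TiO₂ can be a lone nucleotide bearing two. Intact dinucleotide masses do not match it.

Before ranking anything, the student should search both +385.9916 Da (4-thio-UMP − H₂S + HPO₃) and +306.0253 Da (4-thio-UMP − H₂S). Both should be cleavable and permitted on every residue, with at least two missed cleavages and no protein phosphorylation. She can then choose six well-localised sites from the combined matches passing a 1% false discovery rate.

The heavier adduct withstands protein phosphatase, indicating that its second phosphate belongs to the nucleotide. Nevertheless, any single match could be a phosphopeptide carrying the lighter adduct, so she should require fragments showing unphosphorylated serine, threonine and tyrosine. The diphosphate's prevalence has not been widely established, and she should tally her own adducts before ordering primers.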